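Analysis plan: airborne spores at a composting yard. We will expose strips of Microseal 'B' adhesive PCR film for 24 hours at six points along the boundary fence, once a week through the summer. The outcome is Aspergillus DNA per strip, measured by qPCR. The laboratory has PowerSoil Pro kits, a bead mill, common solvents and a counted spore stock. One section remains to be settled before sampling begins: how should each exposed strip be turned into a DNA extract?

Each reading arises from spores that land on the glue, reach the lysis tube, break open and yield DNA that survives purification. Anything left behind before lysis goes unmeasured. Soaking a strip in acetone or ethanol, discarding it and extracting the dried residue can lose the entire qPCR signal, for reasons that are unknown. We will therefore bead-beat the film itself, which can recover about as much DNA as extracting spores without film. Both observations rest on limited data, so validation will precede sampling.

Extraction will proceed as follows.

1. Cut a 3 × 1 cm piece and fold it loosely in half, with only the edges touching.
2. Place it in a PowerSoil Pro bead tube with 800 µL of the kit's lysis solution.
3. Run two sets of three 45-second cycles at 4.5 m/s, with 15-second pauses, and ice the tube after each set.
4. Complete the kit protocol and elute in 36 µL of C6.

For validation, we will dry about 10,000 spores onto each of three pieces and extract them alongside three equal doses of film-free spores and a blank film. An aliquot of every extract will receive known DNA. If that DNA amplifies late, the extract will be diluted or cleaned and retested. Recovery must fall within about twofold of the film-free spores, both at this dose and at the load expected at the fence. Any substitute adhesive will need its own test, even if it looks intact after beating, because direct beating does not work on every material.

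Comparable recovery applies to this film and kit with Aspergillus and Talaromyces dried on from liquid. The fraction recovered from outdoor deposits is not established, so we will report DNA recovered per piece. We will not rely on detection below about 100 spores, and duplicate strips will cover occasional failures above that.

Sampling will start once validation passes. If recovery stays low without inhibition, we will change the adhesive or lysis conditions first.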